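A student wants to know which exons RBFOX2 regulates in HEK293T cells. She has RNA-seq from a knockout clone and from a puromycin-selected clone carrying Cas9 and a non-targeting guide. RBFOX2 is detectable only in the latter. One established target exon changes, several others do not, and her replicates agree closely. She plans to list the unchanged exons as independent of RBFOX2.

**Question 1. She should begin by measuring the control's RBFOX2 against unedited HEK293T cells. How, and why?**

Answer: She should harvest the parental line, several controls and the knockout together, and quantify them on one blot against twofold dilutions of parental lysate, correcting for loading. Clones can emerge from selection with a visible band but little protein. The evidence for this is limited, so she must test her own. Replicates cannot expose it, because they all share the clone's level.

**Question 2. Doesn't the responsive exon prove that the control is adequate?**

Answer: No. If f(x) is inclusion at protein level x, she measured f(control) − f(0) but needs f(parental) − f(0). A sensitive exon may respond to a trace of RBFOX2, while exons needing more look alike in both clones.

**Question 3. What would justify her list?**

Answer: She needs a control with roughly parental expression, several known targets that respond, and unchanged inclusion of the listed exons after acute depletion in parental cells. That would support little influence under her conditions.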